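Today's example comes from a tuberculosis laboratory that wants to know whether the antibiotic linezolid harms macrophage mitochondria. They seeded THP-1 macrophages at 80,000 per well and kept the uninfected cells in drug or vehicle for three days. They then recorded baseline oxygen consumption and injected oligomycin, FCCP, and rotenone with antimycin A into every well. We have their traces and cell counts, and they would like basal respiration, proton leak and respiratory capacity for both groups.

The usual approach is to subtract each well's final reading as its non-mitochondrial background, and its weakness is that it assumes this background stays constant. In macrophages carrying a heavy mycobacterial load, around five bacteria per cell, FCCP followed by the inhibitors can drive that reading up, probably through an oxidative burst. It can even pass the baseline, making basal respiration and proton leak negative. In that situation, you take the background from matched wells given vehicle in place of FCCP.

Now look at what is on this plate. We have macrophages and a tuberculosis drug, but the cells are uninfected. There are no bacteria to set up that response, so the ordinary layout is right, and we can analyze the data we have.

First, normalize each well to its cell count, since three days of treatment may change cell numbers. Second, look over the raw traces, as you always should. Expect a fall with oligomycin, a rise with FCCP, and a drop to a low floor at the end.

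Third, read four numbers from each well. Call the last baseline rate B, the minimum after oligomycin O, the FCCP peak F, and the minimum after rotenone and antimycin A R.

Fourth, do the subtractions. Basal respiration is B minus R. Proton leak is O minus R. ATP-linked respiration is B minus O. Maximal respiration is F minus R, and spare capacity is F minus B. Confirm that leak falls between zero and basal respiration.

Finally, average the replicate wells within each experiment, and compare linezolid with vehicle across independent experiments. If the treated cells show lower basal and maximal rates, you can read that as reduced mitochondrial respiration.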